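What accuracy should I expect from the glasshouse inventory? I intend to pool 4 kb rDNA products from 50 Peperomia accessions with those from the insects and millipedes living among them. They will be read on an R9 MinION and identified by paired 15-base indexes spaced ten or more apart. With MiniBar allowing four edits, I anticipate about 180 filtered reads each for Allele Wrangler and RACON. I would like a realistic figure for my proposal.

As planned, I should expect the plant consensuses to average about 2% error, or roughly 80 errors in 4 kb. A depth of 180 sounds reassuring, but four edits mixes taxa within samples despite the index spacing. Those foreign reads are probably what spoils the consensus.

If I require both indexes and allow only two edits, I can expect nearer 0.2%, or about eight errors. The price is around two thirds of my reads, leaving perhaps 60 per accession. That clears the minimum of 30, but it misses the target of 100, and weaker products could fall below both.

Three edits might bring me to about 100. Before using it, I would compare all three settings for reads in unused index pairs or wrong taxa, and for equal-depth error against independent references. I also need repeated subsamples of a few deeply covered accessions to show where extra reads stop helping.

The proposal will specify two edits, an expected error near 0.2%, and about twice the sequencing I first intended.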